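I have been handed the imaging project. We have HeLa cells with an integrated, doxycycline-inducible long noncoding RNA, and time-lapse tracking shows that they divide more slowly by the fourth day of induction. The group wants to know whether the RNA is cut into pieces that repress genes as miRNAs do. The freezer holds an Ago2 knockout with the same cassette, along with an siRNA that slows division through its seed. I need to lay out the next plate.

Suppose the knockout still divides slowly. What could I conclude? Very little from that siRNA, because losing Ago2 can abolish a transfected duplex's seed effect while expressed shRNAs keep working in the same cells. Seed repression needs no slicing, so other Argonautes might carry it.

I therefore need two known seed-acting shRNAs and a scrambled hairpin in comparable inducible vectors, with matching selection and four days of doxycycline. I will confirm expression and compare each construct with its negative control within each genotype.

I will read the hairpin wells first. If the knockout rescues them but not our RNA, I have evidence against RNAi. If they stay slow, I can write only that Ago2 is not required here and RNAi remains possible. Then I would also remove Ago1 and Ago3, measure Ago4, and repeat.

Results from other labs are mixed, so I will put the siRNA on the plate too and see whether delivery matters in our cells.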